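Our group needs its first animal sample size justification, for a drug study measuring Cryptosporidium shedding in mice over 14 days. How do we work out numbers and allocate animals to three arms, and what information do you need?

Base the numbers on one primary outcome, usually each mouse's area under the curve of log oocysts per gram, comparing vehicle, reference and test drug.

For 80% power at two-sided 5% significance, you need roughly 16 × (SD/difference)² + 1 mice per arm. Detecting a one-log average reduction with an SD of 0.7 takes nine, or eleven allowing for two comparisons against vehicle. Add 10 to 15% for losses.

House dexamethasone-treated adults in fours, since single housing can leave controls shedding too little to show a drug effect. Cagemates aren't independent, so use several cages per arm and count cages as the experimental units. Multiply mouse numbers by 1 + (m − 1)ρ, for m mice per cage and within-cage correlation ρ.

Randomize whole cages within blocks of sex and baseline shedding, and blind the counting. The free NC3Rs Experimental Design Assistant helps document this.

I'd need your mouse model, smallest worthwhile effect, pilot or published SD and shedding rate under the same housing, expected losses, mice per cage, and whether feces are pooled.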